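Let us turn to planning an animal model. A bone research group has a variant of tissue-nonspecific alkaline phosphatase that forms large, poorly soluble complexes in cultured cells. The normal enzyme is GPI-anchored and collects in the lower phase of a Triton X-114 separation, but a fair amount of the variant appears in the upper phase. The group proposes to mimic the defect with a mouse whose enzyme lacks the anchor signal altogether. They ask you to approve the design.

Approve it today, and they could spend a year modeling a defect that the variant does not have. An aggregated protein may sit in the upper phase while still anchored. We think the complexes conceal the lipid, although that explanation is an inference.

Ask for an experiment built on two rules. Unfold the lysate before the first separation, or the disputed material escapes testing. Then remove the denaturant before adding PIPLC, the phospholipase that cuts the anchor.

Begin with one 35-mm well and 400 µL of 2% Triton X-114 in PBS at pH 7.4. After half an hour on ice, clarify for two minutes at 16,000 × g and 4°C. Set some aside to partition untreated. For each reaction, pair 120 µL of lysate with 120 µL of 6 M guanidine hydrochloride, and wait 45 minutes at room temperature.

Next come 150 µL of the lysis solution and 1,000 µL of 0.1% Triton X-114 in PBS. Ten minutes at 37°C and ten more at 21,000 × g, without refrigeration, give you two layers.

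Notice that guanidine is still near 0.5 M. Digest now and you may see no cleavage, which would seem to confirm the group's mistake. Pipette away the whole top layer. To the bottom 50 µL, add 550 µL of the 0.1% solution and cool until transparent. You have reached about 0.04 M.

Run reactions with and without 8 U PIPLC for two and a half hours at room temperature, and split the phases again. Supplement each with 30 µg BSA, precipitate with methanol/chloroform, boil in SDS buffer, and load matching proportions.

The native comparison reveals masking, while enzyme-dependent disappearance from the bottom layer reveals the anchor. Expect a smaller gain on top, since PVDF retains delipidated protein badly. Support for these conditions is limited and qualitative, so check an endogenous anchored protein, and wash again or replace the enzyme if it does not respond. If the variant proves anchored, the mouse needs rethinking.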